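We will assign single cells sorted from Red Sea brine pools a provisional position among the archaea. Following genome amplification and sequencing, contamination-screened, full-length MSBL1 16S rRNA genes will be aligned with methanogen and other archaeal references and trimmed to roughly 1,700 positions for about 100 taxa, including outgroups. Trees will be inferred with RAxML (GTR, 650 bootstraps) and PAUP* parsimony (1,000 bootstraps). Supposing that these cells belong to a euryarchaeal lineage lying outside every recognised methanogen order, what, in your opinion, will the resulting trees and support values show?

A cell taken from a brine pool meets oxygen, cooling and decompression during recovery, then possibly a sharp fall in salinity during sorting. It may stop growing within minutes, degrade its RNA or burst. Early lysis would reduce the number of genomes recovered, but the property being measured is the sequence of its 16S gene, which these stresses do not rewrite. After sorting, that gene is denatured and copied many times. Amplification can lose regions or form chimeras, but recovery of screened, full-length genes limits those concerns, and scattered copying errors would be trivial beside the roughly 15–25% divergence expected between deep lineages. An alignment of 1,700 columns is also reasonable for a gene of about 1,500 bases once gaps are included.

The molecule's evolutionary history matters more. Repeated substitutions have erased some ancient signal, while GC-rich sequences or long branches can attract unrelated relatives, especially under parsimony. This could readily shift MSBL1 between neighbouring deep branches. Placing it convincingly inside an established order would require overriding the many substitutions shared by that order's members, which is much less likely with full-length genes and about 100 taxa. Agreement between methods would still not prove a particular sister relationship, because both can share a compositional bias.

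Both trees should therefore show the MSBL1 sequences together as a distinct branch among the euryarchaeal lineages, outside the recognised methanogen orders. As rough expectations, the MSBL1 clade and most established orders should receive 90–100% bootstrap support, while the deep nodes connecting them will often fall below 70% and may differ between RAxML and parsimony. That supports the intended provisional placement, while leaving the closest relative uncertain and saying nothing decisive about whether the cells make methane.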